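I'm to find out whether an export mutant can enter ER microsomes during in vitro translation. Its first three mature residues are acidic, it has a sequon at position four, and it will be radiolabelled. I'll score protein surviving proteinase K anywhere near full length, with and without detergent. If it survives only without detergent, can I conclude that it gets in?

An edit so near another site could knock out more than intended, much as base-pair flips aimed at one RNA fold can, for unknown reasons, spoil a transcription terminator too. Here, acidic residues can leave an intact sequon unglycosylated despite normal cleavage. Labs differ on that, so any claim about the glycan would need an Endo H check.

To mislead me, though, the loss would have to affect my score. The membrane shields a luminal protein with or without sugar, and a band 2–3 kDa lower still counts. I'll run the usual protection assay, and read detergent-sensitive protection as entry.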